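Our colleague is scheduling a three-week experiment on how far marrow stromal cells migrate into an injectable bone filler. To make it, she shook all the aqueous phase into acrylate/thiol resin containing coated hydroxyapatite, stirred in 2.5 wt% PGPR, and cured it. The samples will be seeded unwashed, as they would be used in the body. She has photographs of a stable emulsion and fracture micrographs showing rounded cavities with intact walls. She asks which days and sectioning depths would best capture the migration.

No sampling schedule will capture migration if the cells have no way in. Intact walls suggest that her foam cured closed, despite the stable emulsion, and cells stranded on top could be misread as poor migrators. The likely reason is that her small PGPR dose arrived after particle shells had covered all the droplets. Moving it to the very start could cost her the emulsion altogether. She should remake the filler with the PGPR going in just ahead of the final water portion.

She should begin with resin of about 6–7 cP and sieved particles near 50 nm, carrying 17–38 µmol/m² of myristic acid. Initiator and 8.5 wt% particles are dispersed in the surfactant-free resin at 2,500 rpm for 2.5 minutes in a centrifugal mixer. Separately, PGPR at 2.5 wt% of monomer is diluted with its own mass of thiol, which counts toward the formulation. Enough 1% w/v calcium chloride to make about 68% of the total volume is divided into thirds.

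She then incorporates the first two thirds in turn, shaking in 25-second bursts, because the centrifugal mixer may not emulsify this mixture. The diluted PGPR goes in at this point. She adds the last third, shakes until uniform, and cures.

Before seeding, she needs micrographs showing windows, alizarin red staining for surface mineral, and a cell test on unextracted foam. She should expect only modest interconnection. Fewer particles can open the foam further but weaken attachment, while extra PGPR opens pores but shrinks them and slightly lowers viability.

Other labs have had mixed outcomes with this timing, and cell infiltration has not been demonstrated. She should therefore compare it with initial and final addition at the same dose. A short pilot on the most open foam her cells tolerate, sectioned through its full thickness, can then set the days and depths.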